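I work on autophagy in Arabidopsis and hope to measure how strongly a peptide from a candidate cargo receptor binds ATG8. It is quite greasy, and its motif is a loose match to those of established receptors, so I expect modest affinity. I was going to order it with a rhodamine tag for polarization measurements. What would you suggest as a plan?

Leave your candidate untagged, and label an established receptor peptide that binds the same ATG8 site more tightly and dissolves with its dye. A feeble tracer barely binds without abundant protein, and in practice tagging can drive peptides out of solution.

Determine the tracer's Kd, add ATG8 to half-maximal binding, and titrate your candidate. The swap is proven for yeast Mif2 and Ame1, so your plant pair needs checking. If the candidate lowers polarization sigmoidally and a nonbinder doesn't, estimate its affinity with a competition model and make it your positive control.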